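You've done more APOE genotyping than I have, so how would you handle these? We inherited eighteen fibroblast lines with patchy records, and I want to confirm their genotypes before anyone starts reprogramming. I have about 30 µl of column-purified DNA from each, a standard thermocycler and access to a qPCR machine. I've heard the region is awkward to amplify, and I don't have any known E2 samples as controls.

I'd use the predesigned TaqMan assays for rs429358 and rs7412, which cope well with this GC-rich region. Run duplicates with about 10 ng DNA per 10 µl reaction, plus water blanks. C at rs429358 indicates E4, T at rs7412 indicates E2, and E3 has neither.

Eighteen lines may contain no E2, making automatic clustering unreliable, so order genotyped E2 and E4 DNA from Coriell, or synthetic fragments.

Alternatively, Sanger sequence one amplicon spanning both sites, which needs no reference genotypes and also settles ambiguous calls. Use published primers, a GC-tolerant polymerase and 5% DMSO or 1 M betaine, and read both strands. Double heterozygotes are almost always E2/E4.

Given the patchy records, save some DNA for STR profiling to catch duplicates and match the eventual iPSCs to their parents.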